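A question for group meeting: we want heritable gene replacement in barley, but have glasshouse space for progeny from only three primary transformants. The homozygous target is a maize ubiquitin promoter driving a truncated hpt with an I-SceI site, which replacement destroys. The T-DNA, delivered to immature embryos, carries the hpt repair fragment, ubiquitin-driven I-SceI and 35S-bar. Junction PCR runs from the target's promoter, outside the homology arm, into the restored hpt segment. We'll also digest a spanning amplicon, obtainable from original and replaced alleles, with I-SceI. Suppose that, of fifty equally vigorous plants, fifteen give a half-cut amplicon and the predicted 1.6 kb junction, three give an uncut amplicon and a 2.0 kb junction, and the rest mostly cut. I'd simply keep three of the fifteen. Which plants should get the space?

The fifteen look like heterozygous replacements, so let's ask whether anything else gives that pattern. Incomplete digestion could, although the mostly cut samples argue against a general failure. More seriously, end joining also destroys the I-SceI site, so resistance need not mean replacement. Junction PCR can detect a small minority of recombinant cells, or even assemble the predicted product by template switching between target and donor. A mosaic plant with many small indels and a little replacement would therefore pass both tests.

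Can we distinguish that from a true heterozygote? We have supplied constitutive I-SceI, yet about half the amplified targets remain cuttable. If the nuclease acted efficiently in the founding cell, we might expect both alleles to have been altered. Surviving sites fit later, patchy activity, which carries a real risk that replacement misses the germline. Fifteen early, precise events among fifty plants would also be remarkably many, given how strongly plants favour end joining.

The other three have no detectable intact target, which fits an early change shared throughout the plant. Could their 2.0 kb band simply come from the T-DNA, which also contains a ubiquitin promoter? Then we would expect it across the transformants, rather than only in those that have lost the site. Could they just carry indels? That would explain the digest, but would not join the promoter to the repair fragment. A plausible reading is one-sided targeting, with homologous recombination at one end and end joining at the promoter end adding about 400 bp. That would be imprecise, but potentially heritable and functional. The shared size could mean a common origin or a favoured rearrangement, so we cannot yet count them as independent events.

I would give the space to the three plants with the uncut amplicon and 2.0 kb junction. I am moderately confident that they are the better bet for inheritance, and less so that they restore hpt correctly. Before discarding the others, we should sequence across both junctions in these three, to confirm that the repair fragment is at the target and the coding sequence is intact.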